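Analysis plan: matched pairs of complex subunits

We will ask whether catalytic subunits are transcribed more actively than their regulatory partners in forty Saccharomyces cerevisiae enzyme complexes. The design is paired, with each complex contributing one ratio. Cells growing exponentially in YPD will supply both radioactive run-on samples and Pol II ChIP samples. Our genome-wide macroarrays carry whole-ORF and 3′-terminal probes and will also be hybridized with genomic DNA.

Pairing by complex does not match genes for length. In yeast run-on macroarrays, signal declines with ORF length faster than Pol II ChIP signal, even after DNA normalization. Simple ratios would therefore tilt toward the shorter partner, and an offset between probe types would leave that tilt within each type.

We will correct all genes before forming pairs. Run-on signals will be divided by same-filter genomic DNA signals and averaged across replicates. Both assays will be log2-transformed and converted to z-scores. Separately for each probe design, we will fit each assay against ORF length by lowess, with an initial span of 20%.

Each gene's run-on score will then be reduced by the fitted run-on value minus the fitted ChIP value at its length. We will multiply by the original log2 run-on standard deviation, restore the mean and undo the logarithm.

The primary outcome will be the median catalytic-to-regulatory ratio of corrected values. Because partners differ in length, we will report the uncorrected median beside it.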